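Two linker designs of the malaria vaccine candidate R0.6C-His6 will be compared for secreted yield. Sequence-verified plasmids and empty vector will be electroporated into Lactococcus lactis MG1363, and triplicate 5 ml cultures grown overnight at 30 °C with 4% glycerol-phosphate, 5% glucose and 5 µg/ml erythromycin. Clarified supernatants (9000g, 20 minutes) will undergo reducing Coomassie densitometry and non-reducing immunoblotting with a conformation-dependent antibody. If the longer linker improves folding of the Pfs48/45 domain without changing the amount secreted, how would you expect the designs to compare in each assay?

Your two assays respond to different properties of the protein. Reduction and SDS erase the differences between correctly folded, disulfide-scrambled and disulfide-linked forms, so the Coomassie band reports total full-length R0.6C in the supernatant. Without reduction, the disulfides of the Pfs48/45 6C domain remain, and the antibody reports molecules that carry the correctly formed epitope.

One possible worry is that SDS could destroy that epitope in both designs and hide a real difference. That would require the epitope to depend mainly on noncovalent structure that fails to recover on the membrane. The conformational epitopes of this domain are disulfide-stabilized and generally survive non-reducing blotting, so this is unlikely, provided reductant stays out of those samples and neighbouring lanes.

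Another is that the longer linker could change dye binding, transfer or antibody access independently of folding. A modest extension adds only a few percent at most to the mass of this large fusion, and steric masking should be limited after SDS treatment. Those effects could blur a marginal difference, but are unlikely to erase a substantial folding gain.

I would therefore expect about equal R0.6C band intensities on reducing Coomassie from equal supernatant volumes, with the longer design perhaps running slightly higher. On the non-reducing blot, the longer linker should give a stronger antibody-reactive monomer band, and empty vector should show no corresponding band in either assay. The shorter design's extra misfolded material may be scrambled monomer or disulfide-linked multimers, both largely invisible to this antibody. Compare blot signal divided by Coomassie signal, within the linear range of each: that ratio should be higher for the longer linker, indicating more correctly folded antigen at the same total yield. An absolute percentage folded would require a fully folded reference.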